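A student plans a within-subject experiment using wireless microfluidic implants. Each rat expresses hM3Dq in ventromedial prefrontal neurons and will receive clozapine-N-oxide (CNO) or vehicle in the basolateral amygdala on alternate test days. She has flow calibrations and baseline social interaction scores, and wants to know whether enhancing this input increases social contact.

**How will her data arise?** CNO reaches receptors on terminals, and behavior reflects whatever they do to release.

**Why might "enhancing" be wrong?** Terminal hM3Dq can weaken transmission, however the drug arrives. In slices of this pathway, anticipate roughly a one-third reduction. Evidence is scant and inconsistent between labs, so she must check.

**How should she check?** She should co-express channelrhodopsin and record light-evoked currents in slices lacking the source neurons, before and during 10 μM CNO. Enhancement requires 100 × (CNO − baseline)/baseline to be reliably positive, with channelrhodopsin-only controls unchanged.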